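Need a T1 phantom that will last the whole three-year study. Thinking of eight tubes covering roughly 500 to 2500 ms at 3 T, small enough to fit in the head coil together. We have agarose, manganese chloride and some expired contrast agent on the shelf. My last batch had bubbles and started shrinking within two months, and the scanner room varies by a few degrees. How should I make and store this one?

Skip the agarose and use manganese chloride solutions, which can't shrink like a gel and shed bubbles easily.

- Make a 10 mM stock (198 mg of the tetrahydrate per 100 ml). Use deionised water with about 1 mM HCl throughout to discourage oxidation.
- Try 0.01, 0.02, 0.035, 0.05, 0.08, 0.12, 0.17 and 0.24 mM. These assume a relaxivity near 7 per mM per second, so measure both extremes by inversion recovery and adjust.
- Boil and cool the water, then fill 30 ml HDPE bottles almost completely. Seal the caps well, weigh each, and make a spare set.
- Fix them in a holder, ideally inside a water-filled container, and store them dark in the scanner room. Allow ten minutes to settle after positioning.

T1 rises roughly 2 to 3% per degree, so log the temperature of a dummy bottle at every scan and calibrate at three temperatures early on. Reweigh and repeat the inversion recovery quarterly, replacing any bottle that loses over 1% of its contents.

If you need tissue-like T2 throughout, use 1 to 2% agarose with your contrast agent, preferably macrocyclic, and a preservative. Pour it hot into warmed glass vials and seal tightly, since your shrinkage was probably evaporation.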